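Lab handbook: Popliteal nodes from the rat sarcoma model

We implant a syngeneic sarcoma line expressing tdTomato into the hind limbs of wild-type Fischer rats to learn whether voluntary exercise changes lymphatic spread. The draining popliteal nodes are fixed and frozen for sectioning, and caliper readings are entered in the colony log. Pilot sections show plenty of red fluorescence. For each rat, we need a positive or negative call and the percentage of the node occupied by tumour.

The customary rule counts tdTomato-positive, CD45-negative cells, but it also admits follicular dendritic cells (FDCs). These CD45-negative stromal cells can hold drained reporter protein in nodes with no metastasis.

1. Harvest at matched primary size, recording weight and days since implantation, because slower growth can masquerade as reduced spread.
2. Cut at least three separated levels, because deposits are focal.
3. Stain for CD21/35 and IgD with DAPI, using antibodies validated in rat. **Exclude reticular tdTomato that follows CD21/35-bright networks in IgD-outlined follicles.** This step matters most, since FDCs can supply much of the fluorescence.
4. Stain adjacent sections for CD169 and LYVE-1 to identify sinus macrophages and lymphatics. Discard puncta inside macrophages, which ingest tumour material.
5. Count blinded, accepting only intact, nucleated, reporter-filled cells lacking these markers. Use confocal stacks near follicles, where signals overlap.
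6. Apply a prespecified cutoff to keep calls consistent. Percentage burden is 100 × summed confirmed tumour area / summed node area.

The evidence comes from one mouse mammary model, so measure FDC-associated area separately to check its importance in rats.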